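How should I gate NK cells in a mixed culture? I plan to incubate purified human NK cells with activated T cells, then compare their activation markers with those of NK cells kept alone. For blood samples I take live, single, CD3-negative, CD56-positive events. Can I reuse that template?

**Best answer:** That template will discard real NK cells, because they can acquire CD3 from activated T cells. Anywhere from one in twenty to two in five may turn positive, and they can also stain dimly for CD4. These are probably the cells that made contact, so excluding them may understate activation.

Label the purified NK cells with CFSE before mixing. In every condition, gate on live, single, CFSE-positive events and confirm CD56, keeping CD3-positive and CD4-dim cells. Evidence is limited, so check how many labelled cells your old template rejects.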